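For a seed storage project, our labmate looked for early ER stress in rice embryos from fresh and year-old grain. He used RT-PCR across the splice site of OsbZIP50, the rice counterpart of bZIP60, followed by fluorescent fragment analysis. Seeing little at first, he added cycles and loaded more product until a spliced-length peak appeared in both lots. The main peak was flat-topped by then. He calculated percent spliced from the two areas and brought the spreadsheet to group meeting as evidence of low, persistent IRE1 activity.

These traces cannot yet show that any splicing occurred. With Arabidopsis bZIP60, unspliced template alone can give a minor PCR product at the spliced length, with the double hairpin the likely cause. Whether the rice amplicon does so needs checking, since such a product could explain both lots. The flat-topped peak adds a second error by understating the unspliced form and inflating his percentages.

The essential repair is to include rice genomic DNA, which offers the unspliced sequence with no spliced molecules. He should amplify several replicates at about the embryos' unspliced template level, using the same primers, polymerase and cycle count, and inject them in the same run. Reagent blanks and no-RT tubes are no substitute, as they have nothing from which the artifact could form. If IRE1-deficient material is available, its cDNA would also capture errors from reverse transcription.

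He should then run template dilutions. Should a range exist where both peaks are linear, he can keep percentages, using 100 × (f − b) / (1 − b). Here f is the spliced share of the sample's molar signal and b is that share for genomic DNA, with any slower heteroduplex peak divided evenly between the forms.

If the small peak is visible only when the large one saturates, he should switch to copy numbers. That means making spliced RNA in vitro, taking dilutions of roughly 1 to 1,000 copies through the whole procedure, and fitting the linear part of peak area against copies. Each embryo sample then gives N × D / m − B copies per microgram, with N read from the curve, D the cDNA dilution factor, m the RNA input in micrograms, and B the genomic signal converted to the same scale.

Before comparing lots, he should fix a detection limit at the background mean plus three standard deviations. DTT-treated embryos should lie well above it, and any IRE1-deficient control should correct to about zero. A lot below the limit should be recorded as having no splicing detected above background, with fainter activity still possible.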